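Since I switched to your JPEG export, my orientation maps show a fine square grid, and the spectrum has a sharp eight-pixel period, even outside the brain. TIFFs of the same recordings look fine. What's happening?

That grid is a JPEG compression artifact, and JPEG was the wrong export for these data. It compresses images in separate 8 by 8 pixel blocks, leaving tiny steps at their edges. Orientation maps depend on very small differences between images, so those steps stand out, even outside the brain.

Go back to the TIFFs, uncompressed or with lossless LZW or ZIP compression, at the camera's full bit depth. Save computed maps as 32-bit floats. Converting the JPEGs back or filtering out the grid won't restore the lost information.

Rerun anything measured from the JPEGs, especially pinwheel counts and column spacing. Your original recordings are fine, so nothing needs reimaging.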